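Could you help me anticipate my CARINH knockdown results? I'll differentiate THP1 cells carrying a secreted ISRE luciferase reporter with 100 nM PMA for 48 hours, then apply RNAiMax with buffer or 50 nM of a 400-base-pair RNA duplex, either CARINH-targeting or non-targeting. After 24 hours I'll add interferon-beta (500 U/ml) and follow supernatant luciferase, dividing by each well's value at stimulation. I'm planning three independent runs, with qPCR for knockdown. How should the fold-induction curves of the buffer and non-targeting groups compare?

The detail that stands out is the length of your duplex. At 400 base pairs, double-stranded RNA is a potent viral mimic whatever its sequence. Delivered by lipid into PMA-differentiated THP1 cells, it can engage RIG-I, MDA5 and endosomal TLR3, activating IRF3 and inducing interferon-beta, both of which drive your ISRE reporter. It also activates PKR and the OAS/RNase L pathway.

Could that response be small enough to ignore? At roughly 260 kDa, 50 nM comes to about 13 μg/ml, well above the amounts of transfected poly(I:C) normally used to stimulate these cells deliberately. It also has 24 hours to act before you add interferon, and the buffer wells receive no equivalent stimulus.

The buffer wells should therefore start low and show a strong rise in fold induction over the following hours. The non-targeting wells will already contain a great deal of secreted luciferase, so you will be dividing by a large number. Their response to added interferon will also be weaker, because the pathway is already active and feedback through USP18 and SOCS proteins dampens receptor signalling. Translational arrest and cell death may reduce output further. Changing the medium would remove accumulated luciferase but would leave the cells in this altered state.

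Expect the non-targeting curve to be much flatter than the buffer curve, even though its raw readings may be higher, particularly early on. The CARINH duplex will do the same, which could hide any effect of knockdown, and interferon signalling and general RNA degradation will complicate the qPCR too.

I would switch to GapmeR antisense oligonucleotides, which suit a nuclear long noncoding RNA, or to 21-nucleotide siRNAs, with a matched control. Before the three runs, confirm that raw luciferase and IFIT1 expression at 24 hours are close to buffer levels.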